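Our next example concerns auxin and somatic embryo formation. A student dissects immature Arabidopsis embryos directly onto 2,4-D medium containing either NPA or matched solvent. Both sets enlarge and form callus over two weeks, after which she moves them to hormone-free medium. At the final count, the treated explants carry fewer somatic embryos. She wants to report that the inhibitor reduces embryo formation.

Ordinarily we just compare the counts, and the weakness is that dead explants also give low numbers. That matters with yucasin, the biosynthesis inhibitor, which can kill freshly dissected embryos unless they first get a day without it. But look at what she used. NPA is a transport inhibitor that can be applied from dissection, and her explants went on growing. She has no reason to repeat this with a delayed start. She should compare yields across replicate plates as usual and report that NPA reduced embryo formation.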